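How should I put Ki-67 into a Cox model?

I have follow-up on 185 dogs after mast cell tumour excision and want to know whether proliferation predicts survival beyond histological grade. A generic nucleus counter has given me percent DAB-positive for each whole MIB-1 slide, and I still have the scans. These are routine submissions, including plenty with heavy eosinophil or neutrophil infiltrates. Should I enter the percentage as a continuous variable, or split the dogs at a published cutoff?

Keep the predictor continuous, since manual hotspot cutoffs do not carry over to whole sections. First, though, revisit the predictor itself, because yours may partly measure inflammation.

Granulocytes frequently turn pale brown through nonspecific staining, and reactive stromal cells can label too. Whenever these cells are called positive more often than tumour cells, the percentage rises. That is easy in a slowly proliferating tumour. Expressing all positives per unit area does not remove them, and your Cox model cannot tell which cells supplied the signal.

I would go back to the scans and do this.

1. Annotate the full tumour, minus ulcers, adnexa, big vessels and lymphoid aggregates.
2. Rate each infiltrate as negligible, mild or marked, meaning under 1, 1–10 or over 10 inflammatory cells per 100 tumour cells.
3. Take the average DAB value from each nucleus's centre. On a scale from 0 (darkest) to 255, try below 70 for strong, 70–120 for moderate, 120–170 for weak and above 170 for negative. With OD = log10(255/value), strong is above roughly 0.56, but check your program's scale.
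4. Most importantly, move the limits until the strong class rejects identifiable granulocytes on your inflamed slides yet keeps obviously labelled tumour nuclei. Check across protocols and scanners, then freeze the settings before looking at outcomes.
5. Use strong nuclei per mm² of tumour as your main predictor, alongside grade. Retain the percentage and all class counts, as pale proliferating cells get missed.
6. Examine overlays where granulocytes are dense, and compare with hand counts. Mark the markedly inflamed tumours as unreliable, and fit the model with and without them.

Should your granulocytes turn out unstained, they will dilute the percentage, and the strong class will help less. Also, dark staining probably enriches for tumour cells, but you would need something like KIT/Ki-67 double staining to show it. Evidence linking this score to survival is thin, so present your model as exploratory.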